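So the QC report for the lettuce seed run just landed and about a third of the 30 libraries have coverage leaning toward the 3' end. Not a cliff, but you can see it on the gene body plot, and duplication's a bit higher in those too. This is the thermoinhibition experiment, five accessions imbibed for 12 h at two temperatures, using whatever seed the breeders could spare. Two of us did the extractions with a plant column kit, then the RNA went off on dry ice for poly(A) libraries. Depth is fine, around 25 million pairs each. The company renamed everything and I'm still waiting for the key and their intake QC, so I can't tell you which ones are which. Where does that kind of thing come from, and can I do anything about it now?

That pattern usually comes from partly degraded RNA. Poly(A) selection keeps only the piece of a broken transcript attached to the tail, so coverage shifts toward the 3' end and duplication rises. A mild lean at your depth is generally workable for gene-level analysis.

With whatever the breeders could spare, my first suspect is seed age or storage, because RNA fragments in dry seed even while germination remains good. Two older lots would account for 12 of your 30 libraries. Next comes extraction, such as powder thawing before lysis or columns overloaded with oily tissue. A library batch problem is third. Thawing in transit would probably have affected the whole box.

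While you wait, calculate median TIN for each library with RSeQC to put a number on the damage. You can also cluster libraries by SNPs in the reads, which should recover the accessions, while heat shock genes and LsNCED4 should help suggest the temperature. Ask the breeders for harvest years and storage conditions too, since even a few months of warm, dry storage may leave RNA damage that outlasts a short imbibition.

Once the key arrives, plot TIN against accession, temperature, extractor and library batch. Grouping by accession points to the seed lots, where re-extraction is unlikely to help, and grouping by person or day points to extraction. Good intake traces with bias confined to one prep batch justify asking the company to remake those libraries, though RIN can miss modest mRNA damage.

For analysis, keep the duplicates and add median TIN as a covariate if it varies within groups. If it follows accession, temperature comparisons within each accession remain fairly safe, but differences between accessions are confounded with seed quality. Check key results by recounting every library over just the last 500 or so bases of each transcript, and avoid isoform analysis.

If you have spare seed, compare dry seed RNA across lots and test germination at both temperatures, since ageing can itself worsen thermoinhibition. For any repeat, use less tissue per column, keep it frozen until lysis, and ideally use seed multiplied together.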